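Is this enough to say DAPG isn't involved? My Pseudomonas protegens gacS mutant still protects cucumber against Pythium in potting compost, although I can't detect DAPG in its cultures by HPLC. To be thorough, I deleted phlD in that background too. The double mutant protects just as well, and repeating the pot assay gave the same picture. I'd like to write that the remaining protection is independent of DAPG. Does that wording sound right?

Best answer: For now, you can only say that phlD is dispensable. PhlD makes phloroglucinol, and PhlABC turns that into DAPG. Your strains may retain enough PhlABC activity without GacS to use phloroglucinol from the compost, roots or neighbors. Broth would miss this, and so would more replicates.

Make an in-frame phlA deletion in the gacS strain, then run gacS, gacS phlD and gacS phlA together in your usual compost. Also plate each with and without phloroglucinol. Try 50 µg/mL in agar, checking that this dose isn't inhibitory, and include solvent-only and phloroglucinol-only plates. Score Pythium inhibition and measure DAPG by HPLC.

If only gacS phlA protects less, and feeding restores DAPG in the other two alone, they are probably making it from external precursor. Back that up by complementing phlA, comparing root colonization and assaying the compost for both compounds. If gacS phlA protects normally too, DAPG is probably dispensable in your conditions.

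Evidence for this route in soil is narrow and indirect, so let your own pots decide.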